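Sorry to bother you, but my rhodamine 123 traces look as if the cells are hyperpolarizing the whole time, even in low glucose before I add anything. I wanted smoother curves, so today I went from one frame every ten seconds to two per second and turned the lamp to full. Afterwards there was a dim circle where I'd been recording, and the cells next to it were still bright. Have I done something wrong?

It's photobleaching, and easily fixed. You took twenty times as many frames with a brighter lamp, and the fading mimics hyperpolarization. The dim circle marks where the light hit.

Go back to one frame every ten seconds and your old lamp setting, with the shutter closed between frames. Use a fresh dish, since that much light can also damage mitochondria, and leave today's traces out of your analysis. Record five minutes in low glucose first, and lower the light further if the baseline still falls.

For smoother curves, try 2 by 2 camera binning or averaging more cells, neither of which needs extra light.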